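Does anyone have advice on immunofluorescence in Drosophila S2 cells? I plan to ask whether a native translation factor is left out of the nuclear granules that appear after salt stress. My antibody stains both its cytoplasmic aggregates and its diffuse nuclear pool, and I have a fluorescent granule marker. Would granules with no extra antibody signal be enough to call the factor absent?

**Accepted answer:** No. One p32 antibody stains those same kinds of pool of an overexpressed fusion in chicken cells, yet misses its nuclear puncta. Find out whether yours does too.

Express a fluorescent version of your factor that keeps its epitopes and enters nuclei. Stress and stain as planned, keeping the colours separate. Check that diffuse fusion stains, then see whether your antibody highlights marked granules containing the fusion. Staining another granule protein won't answer this. If it does highlight them, an endogenous negative means "no detectable enrichment". Otherwise, leave recruitment undetermined.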